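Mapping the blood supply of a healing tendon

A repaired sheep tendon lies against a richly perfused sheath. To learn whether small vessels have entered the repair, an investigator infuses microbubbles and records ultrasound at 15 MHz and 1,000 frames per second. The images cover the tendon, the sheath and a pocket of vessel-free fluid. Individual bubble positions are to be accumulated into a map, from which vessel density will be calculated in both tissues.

Most analysts would begin by limiting detections per frame to slightly more than the expected bubble count. This can produce a superb sheath beside a falsely empty tendon, probably because bright clutter and noise displace dim bubbles.

The effect is not established in tendon and should be tested directly. Repeat the reconstruction, altering nothing except removal of the limit. Continuous vessels that exceed the fluid's background show that processing concealed them. Do this before questioning healing or probe placement.

The resulting image contains spurious localizations and serves only for diagnosis. Quantification requires cleaner input. After registration, apply singular value decomposition to roughly 800 frames, discarding components before the curve's first inflection. If tissue persists, add a 50 Hz high-pass filter. This suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), about 2.5 mm/s here, so slower flow needs a lower cutoff. Subtract the intensity standard deviation measured in representative fluid, divide the signal by flow direction, and localize without a restrictive limit. Accept tracks of at least 10 consecutive frames, and confirm that few fall in the fluid.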